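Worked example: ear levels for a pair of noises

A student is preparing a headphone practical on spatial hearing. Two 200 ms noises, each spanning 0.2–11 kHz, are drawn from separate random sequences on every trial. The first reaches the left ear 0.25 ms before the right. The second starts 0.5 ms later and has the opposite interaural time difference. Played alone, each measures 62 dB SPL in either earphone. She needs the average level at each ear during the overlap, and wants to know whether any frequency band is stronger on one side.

Add the powers in the ordinary way. At either ear, the combined level is 10 log10(10^(62/10) + 10^(62/10)), or about 65 dB SPL. The same 3 dB increase applies in every band, so the expected level difference between the ears is zero throughout the spectrum.

Power addition would fail band by band if the second noise were a delayed copy of the first. A waveform and its copy reinforce at some frequencies and cancel at others, and opposite interaural time differences put those cancellations at different frequencies in the two ears. When the delay equals the interaural time difference, the resulting level differences agree across frequency and pull the image toward the later sound. At somewhat longer delays they alternate, and the earlier sound dominates.

Here, however, the noises come from separate random sequences. They have no stable phase relationship, so their interference averages to zero and leaves no fixed peaks or notches. Individual trials will show small random imbalances that favor neither ear on average. The student can record 65 dB SPL per ear and proceed with her usual earphone calibration.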